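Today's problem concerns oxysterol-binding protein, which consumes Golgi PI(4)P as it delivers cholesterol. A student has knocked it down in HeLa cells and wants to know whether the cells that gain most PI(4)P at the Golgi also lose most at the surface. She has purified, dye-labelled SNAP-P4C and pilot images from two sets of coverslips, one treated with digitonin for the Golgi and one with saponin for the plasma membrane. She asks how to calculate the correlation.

What would one point on her scatter plot be? It would be two measurements from one cell, and her design takes them from different cells. No statistic can restore that pairing.

Fortunately, she never needed two sets. That custom comes from PI(4)P antibodies, which largely miss one pool in each detergent. Recombinant P4C labels the plasma membrane, Golgi and endosomes together. We don't know why the reagents differ, so she should follow the whole recipe.

She adds 4% paraformaldehyde with 0.2% glutaraldehyde in PBS, warmed to 37°C, and leaves it for 20 minutes at room temperature. She rinses twice and quenches for 20 minutes with 50 mM ammonium chloride in PBS. On ice, she washes with cold buffer containing 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2.

Now comes the step to underline. She blocks, permeabilizes and stains at once, using 5% BSA, 0.5% saponin and 500 nM probe in that buffer for 45–60 minutes on ice. After three cold washes, she post-fixes in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quenches, rinses and mounts.

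With markers outlining all three compartments, she can take background-subtracted means and correlate Golgi with surface signal within each condition. Dividing the first by the second also gives each cell a relative index, although the pools may not be detected equally well.

The evidence here is mostly qualitative, so she should treat separate coverslips with inhibitors at 100 nM for 30 minutes. GSK-A1 should mainly dim the surface, PI4KIIIβ-IN-10 the Golgi, and PI-273 the endosomes and some Golgi. To check preservation, she images weak GFP-P4C expressers live and again after staining. They must be weak because the probe sees only unoccupied lipid.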